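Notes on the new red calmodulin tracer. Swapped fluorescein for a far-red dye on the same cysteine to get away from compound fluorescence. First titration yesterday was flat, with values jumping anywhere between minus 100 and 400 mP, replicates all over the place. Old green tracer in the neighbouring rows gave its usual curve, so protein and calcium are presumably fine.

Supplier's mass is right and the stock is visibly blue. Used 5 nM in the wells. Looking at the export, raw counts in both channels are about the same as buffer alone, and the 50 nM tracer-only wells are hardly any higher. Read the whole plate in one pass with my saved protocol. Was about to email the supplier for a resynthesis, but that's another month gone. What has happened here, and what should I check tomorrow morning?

I most likely read the far-red tracer through the fluorescein optics. I used one saved protocol and the green tracer worked, so it was presumably still at about 485 nm excitation and 530 nm emission. That explains buffer-level counts even at 50 nM, and the wild mP values are just ratios of noise. The resynthesis can wait.

Tomorrow I'll check the protocol and look for a far-red polarisation module, roughly 620 nm excitation and 680 nm emission for a Cy5-like dye, with a matching dichroic. Then I'll read buffer and fresh tracer at 5, 50 and 500 nM, resetting gain and focal height. I want counts at least ten times buffer, and a new G factor, before repeating the titration. Green and red need separate reads.

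If counts stay low, I'll measure plain intensity at the dye's wavelengths. A good signal there points to the polarisation optics, so I'd borrow a suitable reader. If that is weak too, I'll check the stock concentration by absorbance and redilute with 0.01% Tween 20 in low-binding plastic to limit sticking. I'll only email the supplier if a verified dilution is also dark on an instrument known to detect far-red dyes.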